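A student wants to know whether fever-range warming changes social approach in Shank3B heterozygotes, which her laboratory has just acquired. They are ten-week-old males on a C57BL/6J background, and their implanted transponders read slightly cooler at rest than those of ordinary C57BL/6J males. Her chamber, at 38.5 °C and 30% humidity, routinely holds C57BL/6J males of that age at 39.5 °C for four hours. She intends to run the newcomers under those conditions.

She should keep 38.5 °C and proceed with normal monitoring.

**1. When would an inherited setting be unsafe?**

It can be unsafe after a change of strain, because the air temperature required can shift by about 5 °C. C58/J needs only 33.5 °C to hold 39.5 °C, and goes beyond 40 °C in a chamber set for C57BL/6J. An unfamiliar strain is therefore started several degrees low and brought up gradually.

**2. Why does that concern not apply here?**

Her mutants share the background for which the chamber was set, and Shank3B heterozygotes on that background take the same setting as C57BL/6J. Their cooler baseline is no reason to adjust in either direction. C58/J also rests cool, yet responds quite differently, so resting values are no guide.

**3. What should she do on the day?**

She should follow each mouse's temperature as always and give 0.5 ml of saline at zero, two and four hours, including to unheated controls. Cooling takes twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature. Social testing begins once temperatures return to baseline and the burst of grooming ends.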